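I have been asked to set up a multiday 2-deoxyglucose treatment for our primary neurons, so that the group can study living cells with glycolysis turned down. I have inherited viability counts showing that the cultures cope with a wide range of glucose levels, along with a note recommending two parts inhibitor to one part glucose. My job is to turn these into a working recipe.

The usual move would be to take the lowest tolerated glucose and add twice as much 2DG, but that assumes tolerance survives the arrival of a competitor. It may not. At 1:2, death tends to climb as glucose drops, so the recipe with the least inhibitor could be my harshest.

What I really need, then, is a series of absolute concentrations. I'll begin at 10 mM glucose with 20 mM 2DG, where survival can match controls, and step through 5/10, 2/4 and 1/2 mM. Each gets a partner with the same glucose and mannitol instead of 2DG. I'll also fill any gaps in the glucose-only counts over the full exposure, especially at 1 mM.

My readout will be propidium iodide-positive over Hoechst-positive nuclei. The trend rests on sparse mouse hippocampal evidence, so I want several preparations of our own.

Whichever mixture adds no death must also hold up past our planned endpoint and lower NADH/NAD+ at roughly two hours. If survival disappoints, my next move is more glucose.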